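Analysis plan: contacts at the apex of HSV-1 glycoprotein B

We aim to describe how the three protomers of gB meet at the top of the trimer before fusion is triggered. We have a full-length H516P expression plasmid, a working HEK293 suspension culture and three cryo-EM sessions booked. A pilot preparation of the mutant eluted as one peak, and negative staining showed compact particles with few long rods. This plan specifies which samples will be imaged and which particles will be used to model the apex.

The primary sample will be full-length wild-type gB, with no proline substitution. The closed prefusion trimer needs straight central helices, just as the postfusion trimer does. H516P probably penalizes both, and it traps an open, primed state whose helices kink near residue 511. Primed particles are also compact, so our pilot does not establish that the apex is intact.

**Preparation.** We will express residues 31–904 behind a signal peptide and an N-terminal affinity tag, then extract in DDM/CHS at pH 8. We will retain the membrane-proximal region, which holds the fusion loops, and the tethering helix around residues 90–105, which links protomers. With these restraints in place, roughly four particles in five should be closed.

**Classification.** After separating postfusion rods, we will subclassify the compact particles in three dimensions. A class will count as closed if it has straight, tightly bundled central helices and a sealed apex. It will count as primed if it has a cracked apex, kinked helix tips and less ordered tethering density. We will report all three fractions and model contacts from closed classes only.

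**Contingency.** If a uniform sample proves necessary, we will make S392C/A527C on the wild-type background. This disulfide pins domain II to the central helix in the closed position. Q532C is not an acceptable alternative, because it lies where the 392 loop moves during opening. Since the cross-link distorts that loop, its native geometry will come from wild type.

**Validation.** Every mutant will be compared structurally with wild type, using a virion-derived map where available. Binding by a prefusion-specific antibody will not count as proof of closure, because both compact states may share its epitope.

**Limits.** The expected closed fraction rests on limited evidence in detergent, so we will check it in the first session. Counts may miss aggregated postfusion trimers, and a primed class will not be taken as proof of an obligatory fusion step.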